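Whatever a reagent cannot reach will seem either missing or immune to it. Stain the bacterial film inside a water pipe, and large clusters may light up as empty shells, probably because little dye gets to their centres. Image more samples and they will agree nicely, all underestimating the biomass.

Or try removing DNA from a sputum RNA preparation. Bacterial DNA persists, probably because it is still packaged in sturdy cells, and repeated enzyme treatment damages your RNA. Crack the cells with beads first, and the removal column works. In both cases, repetition is a poor substitute for getting in.

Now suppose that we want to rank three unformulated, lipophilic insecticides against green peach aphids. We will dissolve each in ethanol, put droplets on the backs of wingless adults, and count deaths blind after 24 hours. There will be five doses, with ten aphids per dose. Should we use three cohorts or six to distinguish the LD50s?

Our insecticides, like that dye, start outside, and the cuticle may shield their targets as the cell wall shields DNA. Six cohorts could give us tighter intervals around inflated LD50s, with the worst-delivered compound wrongly ranked as weakest.

We can't crack the aphids open. But in citrus psyllids, a dissolved compound can go from apparently harmless to potent with a trace of nonionic surfactant, probably through improved wetting and uptake. Aphids need their own check, ahead of stronger doses or new solvents. Pilot matched doses with and without 0.01% Tween-80, each against its own control. If it helps, and vehicle mortality is below 10%, include it in every dose and control, and begin with three cohorts.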